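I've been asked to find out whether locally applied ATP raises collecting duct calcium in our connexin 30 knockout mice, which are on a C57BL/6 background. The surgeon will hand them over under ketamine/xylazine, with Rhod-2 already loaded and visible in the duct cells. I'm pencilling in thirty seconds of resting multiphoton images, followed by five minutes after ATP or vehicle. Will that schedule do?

Normally I'd take a brief baseline and credit later rises to the stimulus, which can mislead when cells fire unprompted. In wild-type mice, some collecting duct cells spontaneously reach about three times resting fluorescence, and I'd need a full five minutes beforehand to allow for that.

But these animals lack connexin 30, and such knockouts don't have those peaks. My baseline only has to establish a steady F₀. I'll keep the thirty seconds, calculate background-subtracted F/F₀ over the nuclei of bright cells, and compare ATP with vehicle mouse by mouse.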